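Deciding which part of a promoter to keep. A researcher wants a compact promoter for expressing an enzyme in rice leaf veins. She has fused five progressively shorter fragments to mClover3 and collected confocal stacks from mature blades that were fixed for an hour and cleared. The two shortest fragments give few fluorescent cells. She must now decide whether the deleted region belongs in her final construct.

Repeat the imaging with scraped leaves fixed for three hours before designing the construct. With less preparation, mClover3 can lose its fluorescence in ClearSee although the tissue clears well. Dim cells probably vanish first, so a deletion that merely lowers expression may seem to abolish it.

Pass a razor two or three times over the moist adaxial surface, sparing the veins. Immerse 5 mm segments in newly made 4% formaldehyde with 0.1% Silwet L-77. Keep them under vacuum at room temperature for all three hours, breaking and restoring it five times at the outset and at 15-minute intervals afterwards. Wash twice in phosphate-buffered saline and transfer to ClearSee.

This schedule belongs to the protein, and colour is no guide. The similarly green mNeonGreen is inadequately preserved by scraping or even overnight fixation, while tdTomato, mKOκ and mTurquoise2 manage with 1.5 hours.

The extent of loss has not been quantified. Before calling the deleted region essential, verify on a weakly positive line that shallow cells visible in live scraped tissue remain detectable after clearing, using the same settings and depth.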